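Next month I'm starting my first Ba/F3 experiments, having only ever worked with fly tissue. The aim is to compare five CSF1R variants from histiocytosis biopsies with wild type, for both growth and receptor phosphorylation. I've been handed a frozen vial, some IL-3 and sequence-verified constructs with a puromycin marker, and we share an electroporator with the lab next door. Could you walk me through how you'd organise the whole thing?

I'd make stable pools in IL-3, then test growth and phosphorylation in parallel. Allow six to eight weeks.

- Grow the cells in suspension in RPMI, 10% FBS and 1 to 10 ng/mL mouse IL-3 at 37°C with 5% CO2, keeping them below 1.5 million/mL. Check mycoplasma, confirm they die without IL-3 and freeze stocks.
- Run a puromycin kill curve from 0.25 to 4 µg/mL.
- Electroporate the variants, wild type, empty vector and ideally a known activator, borrowing next door's settings and optimising with GFP. Check the backbone first, since viral vectors work better packaged and transposons need transposase.
- After 48 hours, select for 7 to 14 days with IL-3. Make three independent pools each, compare CSF1R expression by flow and freeze them.
- For growth, wash three times and seed 100,000 cells/mL with no cytokine, human CSF1 (50 ng/mL) or IL-3. Count every two days for ten days. Wild type should need a cytokine, while activating variants may grow without.
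- For phosphorylation, remove serum and IL-3 for four hours, then lyse with phosphatase inhibitors, with and without five minutes of CSF1. Blot for pTyr723 and total CSF1R.

Always maintain your working pools in IL-3, because withdrawal selects for high expressers and extra mutations that can make weak variants look strong.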